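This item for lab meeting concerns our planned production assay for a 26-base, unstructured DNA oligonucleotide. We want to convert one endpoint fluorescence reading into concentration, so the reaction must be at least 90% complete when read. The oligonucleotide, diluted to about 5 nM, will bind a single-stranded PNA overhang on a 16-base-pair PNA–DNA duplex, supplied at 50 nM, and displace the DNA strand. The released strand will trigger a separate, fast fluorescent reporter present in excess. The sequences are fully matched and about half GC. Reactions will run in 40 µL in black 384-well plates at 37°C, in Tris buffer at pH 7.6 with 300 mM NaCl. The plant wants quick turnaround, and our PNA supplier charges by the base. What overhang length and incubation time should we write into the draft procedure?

The usual choice would be a six-base overhang and a few minutes. With 45 to 50 nM duplex remaining throughout, and a rate constant of 10⁶ M⁻¹ s⁻¹, 90% completion would take at most 2.3/(10⁶ × 45 × 10⁻⁹), or about 51 seconds. That constant, however, describes reactions in which all three strands are DNA.

PNA binds DNA more tightly, which might seem to justify an even shorter overhang. But the outgoing strand is also held by PNA. Each step of branch migration requires opening an unusually stable base pair, so migration may be much slower, and an invader on a short overhang could fall off repeatedly before finishing. Neutral single-stranded PNA also tends to collapse on itself, and 300 mM salt does not strengthen its pairing as it does that of DNA. A hundredfold slowdown, which is plausible though unmeasured here, would turn 51 seconds into 5,100 seconds, or 85 minutes.

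Other explanations for a low reading are less troubling. The target is unstructured and fully matched, the reporter is fast and in excess, and the tenfold duplex excess prevents serious depletion.

A longer overhang holds the invader in place while migration proceeds. The target allows 26 − 16 = 10 bases, and the four extra residues should cost little compared with a slow or incomplete assay. A 30-minute incubation then requires a rate constant of only 2.3/(45 × 10⁻⁹ × 1,800), or about 3 × 10⁴ M⁻¹ s⁻¹.

The draft should specify a ten-base overhang and 30 minutes at 37°C. Completion above 90% is likely, although the rate could differ from expectation by tenfold. Before the time is fixed or shortened, one time course should be run in the production plates, with the plateau compared against 5 nM free released strand plus reporter.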